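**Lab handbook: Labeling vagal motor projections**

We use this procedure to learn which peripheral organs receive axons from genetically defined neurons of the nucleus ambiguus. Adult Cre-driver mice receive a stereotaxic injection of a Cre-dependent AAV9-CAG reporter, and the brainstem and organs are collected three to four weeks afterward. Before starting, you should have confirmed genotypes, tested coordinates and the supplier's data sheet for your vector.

1. **Dilute to 1–2 × 10¹² vg/ml in cold sterile PBS, usually tenfold.** Concentrated virus seems sensible for long axons, but AAV in this region can cause sudden toxicity two to three weeks after surgery, ahead of collection.
2. **Place 50 nl at three rostrocaudal sites about 300 µm apart.** This reaches scattered neurons. Pause five minutes before each withdrawal to limit backflow.
3. **Log vg = titer (vg/ml) × volume (nl) × 10⁻⁶.** Volume alone does not describe the dose.
4. **Pilot every new vector or lot for the entire survival period.** The warning rests on practical experience, and no safe threshold is known.
5. **Check weight, breathing and activity daily against preset humane endpoints.** Early recovery does not establish tolerance. Late decline calls for a lower dose.
6. **Immunostain the reporter and treat sections with 0.1% Sudan Black.** Better detection reveals thin fibers without more virus.
7. **Confirm labeling in ChAT-positive ambiguus cells.** Expression in Cre-negative controls or the dorsal motor nucleus of the vagus makes the axons' origin uncertain.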